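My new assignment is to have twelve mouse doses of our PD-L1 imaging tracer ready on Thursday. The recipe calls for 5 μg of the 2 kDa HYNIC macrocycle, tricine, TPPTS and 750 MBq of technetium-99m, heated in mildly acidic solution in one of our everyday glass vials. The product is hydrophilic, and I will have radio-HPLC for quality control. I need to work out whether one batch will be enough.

An HPLC result comes from sampled liquid, so it omits anything on the wall. That can exceed 80% here despite hydrophilicity, most plausibly because a few surface sites soak up scarce peptide.

I will rehearse, count the drawn liquid and spent vial, and divide decay-corrected drawn activity by 750 MBq. If recovery is high, I will keep the recipe. If it is low, I will try 15 μg in silanized glass and recount. That gives 100 GBq/μmol, still within this tracer's intermediate optimum for mouse tumor uptake, so I will leave the carrier in.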